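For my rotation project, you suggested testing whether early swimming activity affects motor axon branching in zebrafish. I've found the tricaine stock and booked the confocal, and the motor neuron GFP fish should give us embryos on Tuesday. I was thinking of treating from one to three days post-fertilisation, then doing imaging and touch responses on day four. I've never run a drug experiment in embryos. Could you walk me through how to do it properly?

I'd move the main imaging to day three, with the fish still in tricaine. By day four, a day of recovered or rebound activity could have remodelled the branches.

- Raise embryos in E3 at 28.5°C, then select GFP-positive ones and dechorionate at 24 hours. Start at 16 hours instead if you also want to block spontaneous coiling.
- Pilot 100, 160 and 200 mg/l tricaine, buffered to pH 7.2, and use the lowest dose that abolishes touch responses while preserving circulation.
- Treat about 20 embryos per group alongside untreated siblings, across three clutches. Replace solutions and check paralysis daily, keeping the stock dark.
- At 72 hours, anaesthetise controls too and mount laterally in 1% low-melting agarose. Image the same three segments at 1 µm steps and count branches blind, averaging per fish. Record body length and oedema, since delayed development also changes branching.
- Wash out a separate group and score five tail touches per fish at 2, 6 and 24 hours, as early failures may be residual anaesthesia. Image these on day four as your recovery group.

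If tricaine makes them unhealthy, try alpha-bungarotoxin injection, which blocks movement but leaves neurons firing. Finish before five days unless your animal approval covers older larvae.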